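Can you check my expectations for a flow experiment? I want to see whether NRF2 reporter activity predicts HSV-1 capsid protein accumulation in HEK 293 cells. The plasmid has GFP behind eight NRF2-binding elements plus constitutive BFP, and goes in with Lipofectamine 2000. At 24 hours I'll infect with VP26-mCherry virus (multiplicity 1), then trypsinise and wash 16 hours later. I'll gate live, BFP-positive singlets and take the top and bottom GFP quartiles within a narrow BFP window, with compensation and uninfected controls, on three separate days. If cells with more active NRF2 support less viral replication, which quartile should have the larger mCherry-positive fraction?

Let's ask what separates our two quartiles besides NRF2. Lipofection and plasmid DNA can stress cells and alter susceptibility, so high GFP might just mark heavily transfected cells. But both quartiles come from the same dish, and our narrow BFP window approximately matches their plasmid expression. HEK 293 cells also have weak DNA-triggered interferon responses. To reverse the comparison, transfection stress would have to differ substantially between cells with matched BFP, which is unlikely. It should mainly shift infection in both groups together.

Next, we read GFP after infection, and HSV-1 both shuts off host expression and can activate plasmid promoters. Would BFP cancel that? It should cancel much of the shared effect, though not anything specific to one promoter. Both proteins are also long-lived, so we retain signal made before infection. Reversing the ranking would require the virus to induce GFP selectively enough to outweigh that stored signal and the NRF2 effect, and we have little reason to expect that. Comparing GFP at matched BFP with our uninfected controls will reveal a large shift, although the association alone won't prove causation.

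Finally, could the readout saturate? At a multiplicity of one, roughly 63% of cells are initially infected, and VP26 is a late protein, so reduced replication can keep cells below our threshold at 16 hours.

We should expect the bottom GFP quartile to have the larger mCherry-positive fraction. The top quartile should have fewer positive cells, and probably dimmer mCherry among those that are positive.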